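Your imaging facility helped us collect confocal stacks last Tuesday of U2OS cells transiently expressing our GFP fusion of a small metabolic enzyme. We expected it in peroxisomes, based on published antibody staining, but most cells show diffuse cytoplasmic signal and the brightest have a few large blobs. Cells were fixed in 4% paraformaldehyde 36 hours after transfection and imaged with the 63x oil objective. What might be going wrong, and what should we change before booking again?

Most likely the GFP is masking the targeting signal, or overexpression is saturating import, with the blobs being aggregates.

1. Check the fusion's orientation. Most peroxisomal enzymes need a free C-terminal PTS1, so put GFP at the N terminus and keep the native stop codon. For an N-terminal PTS2, tag the C terminus.
2. If the orientation is right, use five- to tenfold less plasmid or a weaker promoter, and image dim cells at 18 to 24 hours. Use monomeric GFP to limit aggregation.
3. If it remains diffuse, check the isoform and look for free GFP by western blot.

Before rebooking, costain for PMP70 or PEX14 and screen on a widefield microscope. Puncta only in dim cells indicate overload. Include untransfected cells stained for the endogenous enzyme to confirm its location in U2OS.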